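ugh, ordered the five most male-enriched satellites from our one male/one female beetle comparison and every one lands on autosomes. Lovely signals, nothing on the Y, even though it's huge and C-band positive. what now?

Most likely you picked up autosomal arrays that differ in size between those two beetles, which easily mimics male enrichment. Sequence three or four more of each sex separately, or screen candidates by qPCR, and trust enrichment only if it holds in every male.

The Y could also consist of a satellite shared with the autosomes, whose copies pull the ratio towards 1, or of microsatellites and transposons missing from your list. Before ordering again, hybridize differently labelled male and female genomic DNA to male spreads.

If the Y is strongly male-biased, search all repeat clusters, including rare male-only ones, and male-enriched k-mers. If both label it equally, shared repeats are likelier, so include a few microsatellites. Either way, give about half your next order to satellites chosen regardless of ratio, starting with the most abundant and adding some moderately abundant ones.

Should that fail, a huge Y is a good target for microdissection, giving you both a paint and material to sequence.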